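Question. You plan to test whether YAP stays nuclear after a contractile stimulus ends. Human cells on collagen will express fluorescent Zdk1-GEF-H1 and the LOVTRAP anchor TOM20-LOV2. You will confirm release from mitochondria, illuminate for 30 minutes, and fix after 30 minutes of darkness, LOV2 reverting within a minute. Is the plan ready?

Model answer. The stimulus is assumed to end because the first step in ending it is fast. Early steps overstate success when later ones can fail separately: stored algae can give a healthy fluorescence ratio while transporting no measurable photosynthetic electrons. Here, reverted LOV2 must still catch its cargo, and any GEF-H1 left free could masquerade as YAP memory.

The plan needs revision, because this anchor releases well but recaptures poorly, probably through aggregation. Insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Even then only about half of cells recover after long illumination, so record at least twice the number needed. Image each before fixation, score YAP only where cargo has returned to mitochondria, and report the exclusions.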